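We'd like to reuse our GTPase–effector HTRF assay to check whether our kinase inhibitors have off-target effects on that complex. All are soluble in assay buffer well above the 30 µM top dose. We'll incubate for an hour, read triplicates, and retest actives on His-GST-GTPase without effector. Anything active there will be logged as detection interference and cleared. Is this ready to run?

Precipitation would be most people's concern, but your doses are safely below the solubility limits.

Notice, however, that your retest retains one of the proteins under investigation. A compound that acts on a protein can affect any assay containing it, including one intended as a control.

An inhibitor that really binds your GTPase could therefore lower both signals, perhaps by changing how GST-linked molecules associate, though that is conjecture. How often this happens is unknown, but the error would be falsely reassuring: you would clear a compound with just the off-target activity you were seeking.

Change the rule before you start, because inhibition without effector doesn't prove interference. Leave those compounds unresolved until you have dose responses on His-tagged GST, matched to the His-GST-GTPase wells in protein concentration, antibodies and buffer. Log interference if this control falls over a similar dose range. If it is unaffected, record a possible off-target binder and test it by SPR against the GTPase with GST removed.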